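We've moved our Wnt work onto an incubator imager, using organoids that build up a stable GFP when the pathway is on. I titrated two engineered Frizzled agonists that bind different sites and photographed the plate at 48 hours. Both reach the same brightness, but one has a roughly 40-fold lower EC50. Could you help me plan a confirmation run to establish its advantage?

Have the imager revisit complete dilution series at 24, 48 and 72 hours, adding doses 100-fold lower. Stable GFP stores past activity, so a slow starter's EC50 can still be sliding when its rival's has steadied. Your 40-fold advantage could grow or shrink substantially.

Fit every scan that defines both plateaus, calculate its EC50 ratio, and test for a change in log ratio across independent runs. Claim one figure for this period only if it holds steady; otherwise, present it hour by hour. Also compare early LRP6 phosphorylation at each agonist's 48-hour EC80 to see which starts sooner.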